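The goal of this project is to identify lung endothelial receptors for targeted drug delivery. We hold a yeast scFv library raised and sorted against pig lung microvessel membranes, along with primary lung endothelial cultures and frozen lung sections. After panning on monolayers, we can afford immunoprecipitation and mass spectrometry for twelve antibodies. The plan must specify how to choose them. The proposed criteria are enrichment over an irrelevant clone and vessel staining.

Choose all twelve from a pool depleted on the lung cells' own matrix before every panning round, the first included. Otherwise, the mass spectrometry budget may go to basement membrane proteins. Matrix in the immunogen can enrich clones that bind matrix in culture, outperform an irrelevant clone and outline vessels, satisfying both proposed criteria.

Allow a week to let cultures deposit matrix. Strip the cells briefly with 0.5% Triton X-100 and 20 mM ammonium hydroxide, rinse thoroughly, and verify that matrix remains. Purified collagen omits most of the relevant antigens.

Working at 4°C, give the yeast two hours on blocked matrix, then give the unbound fraction two hours on live endothelium. Wash and propagate only what the cells retain. For each substrate, divide output by input, and continue until the cell value is many times the matrix value and clearly above the control.

The procedure is not widely validated, so qualify candidates individually. Each must prefer cells to matrix, bind live cells as a soluble protein, and stain lung vessels before entering target identification.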